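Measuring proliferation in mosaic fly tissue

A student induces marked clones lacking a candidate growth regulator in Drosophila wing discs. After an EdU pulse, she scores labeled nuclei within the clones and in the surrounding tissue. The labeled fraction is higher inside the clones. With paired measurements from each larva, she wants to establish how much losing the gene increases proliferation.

Cells in a disc compete, and a vigorous clone can suppress its neighbors. Ordinary cycling beside slowed neighbors would produce the same pattern as accelerated cycling beside ordinary neighbors.

To distinguish these possibilities, generate neutral wild-type clones in parallel larvae, matching the markers, surrounding genotype, induction and age. Use similar numbers of larvae in both groups. Score the EdU-positive fraction separately for clones and neighbors, and plot all four populations.

Subtract the neutral-clone mean from the mutant-clone mean to estimate the mutant's change under competition. Then subtract the mean for neighbors of neutral clones from that for neighbors of mutant clones. Give both differences confidence intervals, with larvae as replicates and experiments as blocks.

The control-corrected gap equals the first difference minus the second, so it still counts any neighbor loss as a mutant advantage. Regard neighbors as stable only if their interval excludes a meaningful share of that gap. Evidence from mouse B cells cannot predict the shift for this fly gene, so check its size and direction across independent crosses.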